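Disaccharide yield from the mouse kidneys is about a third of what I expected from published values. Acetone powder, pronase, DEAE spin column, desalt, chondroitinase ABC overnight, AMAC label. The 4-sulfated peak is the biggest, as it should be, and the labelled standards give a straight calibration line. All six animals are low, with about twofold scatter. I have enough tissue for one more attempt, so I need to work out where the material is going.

My best bet is loss at the DEAE or desalting step, which would also explain the scatter. Your calibration only shows that clean standards label well, so leave the tissue frozen and test recovery first.

Add a few micrograms of chondroitin sulfate to buffer before DEAE, before desalting and before chondroitinase, in duplicate, and compare with a direct digest. Also spike leftover kidney extract, if you have any, separately with polymer and with disaccharides.

- If DEAE loses it, assay the flow-through and washes. Load at about 0.1 M NaCl or less, wash at no more than 0.2 M, and elute twice with 2 M. Tissue nucleic acids compete for capacity, so add a nuclease step.
- If desalting loses it, use a 3 kDa filter and rinse the membrane well.
- If only the polymer spike reads low in extract, digestion is incomplete. Desalt further, heat-inactivate the pronase and use fresh enzyme. Nucleic acids co-elute from DEAE and may inhibit chondroitinase, so also check whether benzonase and a filter wash beforehand restore the yield.
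- If the disaccharide spike is low too, suspect labelling. Dry completely and use fresh cyanoborohydride.

If everything recovers, redigest any pronase residue, and check that the published figure uses the same weight basis and means chondroitin sulfate alone, since kidney GAG is mostly heparan sulfate.

For the final attempt, spike a parallel portion and keep every fraction, so that you can estimate recovery even if it stays low.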